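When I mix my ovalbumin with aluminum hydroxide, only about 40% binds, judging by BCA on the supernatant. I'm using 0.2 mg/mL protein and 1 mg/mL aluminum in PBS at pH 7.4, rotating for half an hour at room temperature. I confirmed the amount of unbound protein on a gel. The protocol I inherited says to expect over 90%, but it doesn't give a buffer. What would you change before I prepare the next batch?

Change the buffer first, because the phosphate in PBS is very likely the problem. Ovalbumin binds aluminum hydroxide through its negative charge and its own phosphate groups. Free phosphate competes for those sites and makes the normally positive surface negative. Your gel backs up the BCA, and 0.2 mg protein per mg aluminum should be well within capacity.

For the next batch, I would do the following:

- Desalt or dialyze the ovalbumin into 10 mM histidine at pH 6.5 or 10 mM Tris at pH 7.0 to 7.4, with 0.9% saline. Plain saline also works, but check the final pH.
- Start with fresh adjuvant that has never been in PBS, because washing does not readily remove bound phosphate.
- Resuspend the adjuvant thoroughly, add the protein gradually while mixing, and rotate for 30 to 60 minutes at your current concentrations.

Before committing the batch, compare PBS with the new buffer in small tubes, including protein-only and adjuvant-only controls. Spin at about 10,000 g for five minutes and assay the supernatants. Histidine interferes with BCA, so choose Tris or saline if you want to keep that assay, and prepare the standards in the same buffer.

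If binding is still low without phosphate, check these in order:

- Confirm that 1 mg/mL refers to elemental aluminum. The same mass of aluminum hydroxide provides only about a third as much.
- Try a new bottle if yours could have frozen, since freezing clumps the gel and reduces binding.
- Check the product itself, because Imject Alum contains aluminum hydroxycarbonate and magnesium hydroxide and binds differently from a gel such as Alhydrogel.

As a fallback, titrate the protein down to 0.1 and 0.05 mg/mL at fixed aluminum to find the capacity. Keep PBS out of the final dilution too, as it can release protein that has already bound.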